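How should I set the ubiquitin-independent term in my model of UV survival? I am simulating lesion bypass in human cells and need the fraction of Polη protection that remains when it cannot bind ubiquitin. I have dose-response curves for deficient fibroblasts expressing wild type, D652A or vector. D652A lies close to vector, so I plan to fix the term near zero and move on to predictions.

Leave it free for now. Zinc finger point mutants can be depleted from chromatin, while Polη lacking that whole domain rescues considerably, so zero is probably too low. Measure survival with residues 1–511 plus a nuclear localization signal, and with a full-length PIP2 mutant to account for the missing PCNA-binding box. Using doses giving 37% survival, set your term to 1 − (PIP2 mutant − truncation)/(wild type − vector). Blot chromatin fractions to see whether D652A is depleted in your cells. Vary the term in your simulations, because the truncation also loses regulatory sites.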